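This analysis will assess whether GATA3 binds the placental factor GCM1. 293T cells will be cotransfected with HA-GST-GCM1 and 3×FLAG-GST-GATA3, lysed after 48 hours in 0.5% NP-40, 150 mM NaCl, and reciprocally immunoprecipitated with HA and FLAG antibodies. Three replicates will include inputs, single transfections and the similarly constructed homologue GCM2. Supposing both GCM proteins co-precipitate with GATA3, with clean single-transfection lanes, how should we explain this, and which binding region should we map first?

Co-precipitation should be provisionally attributed to the shared GST tags, and no region should be mapped yet. GST forms stable dimers, so coexpressed fusions can pair through their tags and survive this mild lysis. That predicts reciprocal recovery of both GCM1 and GCM2, whether or not either binds GATA3. Clean single-transfection lanes exclude nonspecific antibody or bead capture but cannot test tag pairing.

We will repeat with HA-GCM1, HA-GCM2 and 3×FLAG-GATA3 lacking GST, including nuclease treatment to exclude DNA bridging. HA-GST against 3×FLAG-GST-GATA3 will test the tag's contribution. If both homologues still bind without GST, their conserved N-terminal GCM domain becomes the first region to map.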